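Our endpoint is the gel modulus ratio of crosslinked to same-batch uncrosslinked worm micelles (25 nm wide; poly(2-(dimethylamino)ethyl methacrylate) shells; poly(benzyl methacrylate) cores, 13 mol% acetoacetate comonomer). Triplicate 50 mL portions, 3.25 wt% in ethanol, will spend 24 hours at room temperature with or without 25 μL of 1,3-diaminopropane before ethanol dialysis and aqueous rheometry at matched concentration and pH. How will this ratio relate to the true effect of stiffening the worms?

The obvious reading is that the ratio measures the effect of stiffening directly. Both arms come from one batch and share the same incubation, dialysis, concentration and pH, so they should differ only in the enamine crosslinks inside the cores.

That reading would fail if the diamine also changed worm length or width, since geometry affects the modulus too. This would require the treatment to swell the cores substantially, let the chains reorganise, or join worms together. The dose is about 0.3 mmol, or 22 mg, against roughly 1.3 g of polymer. That is around the amount needed to pair up the acetoacetate groups, yet it adds under 2% to the polymer mass, equivalent to a fraction of a nanometre in width. At 0.05% of the volume, it also leaves solvent quality essentially unchanged. Poly(benzyl methacrylate) cores have little mobility in ethanol at room temperature, and crosslinking fixes the existing shape further. Bridging is unlikely because a three-carbon linker cannot span the solvated shells between cores, and the shells' tertiary amines do not form these links. Any breakage from handling should be slight in both arms.

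The obvious reading therefore holds. We will take the ratio, measured in the linear viscoelastic region at a common frequency, as a fair estimate of the effect of stiffening, with a value above one by more than the triplicate scatter meaning that stiffer worms make a stiffer gel.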